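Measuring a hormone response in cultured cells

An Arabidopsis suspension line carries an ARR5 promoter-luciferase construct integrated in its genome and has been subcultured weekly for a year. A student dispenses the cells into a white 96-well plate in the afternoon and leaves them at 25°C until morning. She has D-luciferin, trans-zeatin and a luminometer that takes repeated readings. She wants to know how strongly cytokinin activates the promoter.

Most people would add luciferin the next morning, record a baseline, and compare hormone-treated wells with mock wells. That is the right approach here.

An overnight wait causes trouble when suspension-derived protoplasts have just been transfected with a reporter plasmid. The new DNA is expressed without hormone, and the luciferase that builds up probably hides the later response. Such cells are given luciferin about 6 hours after transfection and hormone an hour later. This student's reporter, however, is integrated in an established line. Plating delivers no DNA and starts no burst of plasmid expression, so she can keep her schedule.

1. In the morning, assign at least four wells to hormone and four to mock treatment, all with equal amounts of cells.
2. Add D-luciferin to 200 µM and read every 5 minutes for an hour.
3. Confirm that the two groups have similar baselines, since uneven dispensing could otherwise pass for a response.
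4. Add trans-zeatin to 1 µM, and give the mock wells the same amount of solvent.
5. Resume reading immediately and follow the response for several hours.
6. Calculate the area under each curve (AUC) from the time of treatment, using the same interval throughout.

She should report fold induction as AUC(treated)/AUC(mock) and hormone-specific activity as AUC(treated) − AUC(mock), along with the variation among wells. The ratio expresses the response relative to basal activity, while the difference gives the amount of light attributable to the hormone. Because the mock wells spent the same night in the plate, they also account for drift due to handling or time. Their glow reflects the ordinary basal activity of the line and is the proper reference for her measurement.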